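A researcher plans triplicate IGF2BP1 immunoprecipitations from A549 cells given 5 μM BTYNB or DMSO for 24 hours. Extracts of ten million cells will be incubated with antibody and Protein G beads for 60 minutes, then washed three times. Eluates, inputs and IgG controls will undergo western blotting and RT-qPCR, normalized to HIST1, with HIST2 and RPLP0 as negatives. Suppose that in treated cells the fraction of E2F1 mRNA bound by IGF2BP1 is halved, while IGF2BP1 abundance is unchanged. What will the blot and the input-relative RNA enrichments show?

RNA immunoprecipitation recovers a protein together with the transcripts bound to it. The blot reports how much protein was present and captured, while RT-qPCR reports the accompanying RNA. Dividing each transcript's eluate signal by its input signal measures the fraction recovered, and HIST1 normalization corrects for differences in background recovery and handling.

BTYNB could slow the cell cycle and lower E2F1 expression, which would reduce the raw amount pulled down. However, that decrease would appear in both input and eluate and cancel in the ratio. The same applies to any fall in histone mRNA. Here the bound fraction itself is halved, which is exactly what the ratio measures, so slower cycling does not alter the prediction.

The blot will show IGF2BP1 bands of similar intensity in DMSO and BTYNB inputs, and similar strong bands in the two IGF2BP1 eluates. The IgG eluates should contain little or no IGF2BP1.

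In DMSO cells, E2F1 mRNA will be clearly enriched over IgG and the negative transcripts. With BTYNB, its input-relative enrichment will fall to about 50% of the DMSO value, equivalent to roughly one extra qPCR cycle after normalization, provided the signal is well above background. HIST2 and RPLP0 will stay near background under both conditions, at about one relative to HIST1. Equal protein recovery with half the E2F1 enrichment indicates reduced association of IGF2BP1 with this mRNA.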